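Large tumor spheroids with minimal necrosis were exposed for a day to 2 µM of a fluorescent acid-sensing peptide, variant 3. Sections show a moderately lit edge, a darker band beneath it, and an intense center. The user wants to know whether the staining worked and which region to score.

**Likely cause:** This is the expected pattern for pHLIP variant 3. Penetration alone predicts a faint center, but over 24 hours, acid-dependent retention wins. The edge reflects adsorption, while the band at roughly 50-100 µm has little adsorption or insertion.

**Action:** Keep the sections. Plot background-subtracted intensity in 20 µm depth bins alongside spheroids treated with non-inserting K-pHLIP. Score tissue as acidic where only the active peptide rises beyond the dark band.

**Check:** The control should label just the edge. Verify this, since evidence is limited to one colorectal line.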